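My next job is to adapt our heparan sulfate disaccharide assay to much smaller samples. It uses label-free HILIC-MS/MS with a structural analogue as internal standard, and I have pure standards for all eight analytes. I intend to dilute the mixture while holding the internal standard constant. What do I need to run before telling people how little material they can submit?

My instinct is to follow the fragile trisulfated species and assume the rest outlast it. That won't do, because ΔUA,2S-GlcNAc,6S can become unmeasurable first. Background from the internal standard is the likely cause, but the evidence is thin and the size of the gap isn't established.

So I'll begin, ahead of any strong standard, with solvent, the working spike alone, and 0.025 pmol of each disaccharide per injection with and without spike. I'll aim for triplicates and examine every channel.

The two blanks tell me most. A peak confined to the spiked one makes less spike worth trying, at some possible cost in precision, or another lot or transition. A peak in both suggests carry-over or contamination. With clean blanks, weakening on spiking suggests suppression, while weakness without the spike points to sulfate loss, adducts, adsorption or ionisation.

If background persists, I'll base the minimum input on limits from replicate spiked blanks. If the blanks are clean and the spiked low mixture is measurable, I'll keep the method.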